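You might look at ordinary bacteria in a fish tank's water and decide that last week's antibiotics did nothing. Yet the community can be clearly altered on the final day of low-dose treatment and resemble controls a week later, possibly because water exchange carries off both drugs and bacteria.

You could misjudge a fly larva similarly. Block dynamin, a protein its gut needs to export fat, and droplets pile up within hours. Look tomorrow and they are much reduced, perhaps because absorption has also failed. In each case, a real effect fades before you arrive.

Now try a prediction.

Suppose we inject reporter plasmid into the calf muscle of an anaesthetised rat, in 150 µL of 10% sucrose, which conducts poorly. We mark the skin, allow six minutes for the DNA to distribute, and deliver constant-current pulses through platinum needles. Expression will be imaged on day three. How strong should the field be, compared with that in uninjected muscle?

Once again we perturb an open system and return later, giving exchange with the surroundings time to cancel what we did. The pocket of sucrose is our tank water, low conductance is our load of droplets, and the pulse is our late visit. I would suspect little field gain, and a mistaken verdict that sucrose fails in rats. And our visit is the treatment itself, so taking an earlier reading alone won't repair it.

In mouse muscle, roughly 40% of the conductance drop disappears in a minute, and all of it by five, probably through ion entry and dispersal. One minute's wait about halves expression. A larger bolus in a rat may recover at another rate, so check it. Measure baseline conductance, then compare conductance and expression with delays of zero, one and five minutes in separate muscles. Until you know, arm the stimulator first and pulse the moment the injection ends.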